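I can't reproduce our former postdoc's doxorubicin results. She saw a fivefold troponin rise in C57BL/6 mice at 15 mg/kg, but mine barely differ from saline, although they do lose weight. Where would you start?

I'd start with when and how she collected blood. Troponin after doxorubicin depends heavily on timing, and cardiac puncture can release enough to create an apparent rise. Your weight loss suggests that the drug is active, but it doesn't establish cardiac injury.

Get her raw data and compare these, in order:

- Match her sampling time and bleed method, and check whether one or two mice drove the fivefold mean.
- Check the assay, including troponin I versus T. If your values sit near the detection limit, switch to a high-sensitivity assay validated in mice. Running any of her frozen samples beside yours is the quickest test, since a preserved rise points toward your animals or sampling.
- Match the substrain (J or N), vendor, sex and age. Young adult males are generally more susceptible than females.
- Confirm the route and whether 15 mg/kg was single or cumulative. Use fresh, fully dissolved drug protected from light.

If her records don't settle it, sample five or six males per group at 6, 24, 72 and 120 hours, using staggered saphenous bleeds and saline controls, then take the hearts for histology. Set weight loss endpoints beforehand.

If troponin stays flat, I'd move to 5 mg/kg weekly for four weeks with echo, since a higher single dose mostly adds mortality.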